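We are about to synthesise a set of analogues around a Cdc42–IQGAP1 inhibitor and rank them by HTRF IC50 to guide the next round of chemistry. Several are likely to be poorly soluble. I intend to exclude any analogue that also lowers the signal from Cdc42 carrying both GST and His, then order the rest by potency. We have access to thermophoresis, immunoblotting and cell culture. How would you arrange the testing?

Change the exclusion rule first, because it could remove a useful branch of your series. Some compounds that weaken the native Cdc42–IQGAP1 complex also lower dual-tagged Cdc42 while sparing His-GST. You need that second control to interpret the first.

1. Measure each analogue's solubility in assay buffer, so that you know where its curves must stop.

2. Collect dose responses against dual-tagged Cdc42 and His-GST, each at 100 nM, with one buffer and antibody pair. Exclude analogues that lower His-GST near their active concentrations. Keep everything that spares it, including analogues inactive in both controls.

3. Test binding for those that lower only dual-tagged Cdc42. They may well engage Cdc42, but aggregating or unfolding it could produce the same curves, particularly with your less soluble compounds. I would try thermophoresis on GST-free Cdc42 and an unrelated protein with the same tag and label. Mix 100 nM labelled protein 1:1 with compound to give 244 nM to 500 µM compound, going no higher than solubility permits.

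4. Promote analogues for which only Cdc42 responds with dose, and deprioritise those that move both proteins similarly. Binding can take around tenfold more compound than HTRF activity does. If a curve is still flat when solubility ends it early, judge that analogue by co-immunoprecipitation.

5. Add surviving analogues to lysate at 50 µM and co-immunoprecipitate the native complex, normalising recovered partner to bait. Retest the active ones from 0.2 to 50 µM.

6. Treat serum-starved cells with 50 µM compound for 2 h, add 100 ng/mL EGF for 10 min, and measure active Cdc42. This needs its own measurement, since not every compound with the dual-tagged pattern blocks activation.

Rank all the His-GST-sparing analogues by IC50 with these results alongside, and build the next round on the most potent ones that also disrupt the native complex.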